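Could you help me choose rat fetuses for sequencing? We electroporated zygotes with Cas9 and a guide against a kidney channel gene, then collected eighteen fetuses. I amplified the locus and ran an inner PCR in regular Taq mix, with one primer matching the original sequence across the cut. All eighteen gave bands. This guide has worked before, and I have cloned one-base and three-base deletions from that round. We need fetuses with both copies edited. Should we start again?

Such bands arise from intact alleles, but also from small indels, which Taq can copy despite primer mismatch at 1.5 mM MgCl₂. Retest first.

1. Run wild type and your cloned deletions across an annealing gradient for 16–30 cycles. Heat suffices in some labs only, so check.
2. In parallel, try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM total MgCl₂, holding dNTPs at 200 µM. Around 0.8–1.0 mM, indels can stay blank for 40–45 cycles while roughly 1% wild type shows.
3. Rescreen under conditions that reliably amplify only wild type, and sequence negatives that gave an outer product.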